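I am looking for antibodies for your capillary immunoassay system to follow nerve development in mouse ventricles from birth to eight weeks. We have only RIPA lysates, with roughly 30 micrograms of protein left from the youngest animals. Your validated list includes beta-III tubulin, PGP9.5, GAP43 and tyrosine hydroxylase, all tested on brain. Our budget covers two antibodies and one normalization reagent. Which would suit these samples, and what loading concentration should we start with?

I'd choose tyrosine hydroxylase for sympathetic innervation, GAP43 for axon growth, and total protein detection for normalization, since housekeeping proteins shift during maturation. Skip PGP9.5 despite its validation on brain. Cardiomyocytes appear to supply most of it in healthy adult mouse ventricle, and their neonatal share is uncertain, so an age trend could simply reflect muscle maturation. Beta-III tubulin can also occur outside neurons. Report your results as marker abundance rather than nerve density, since expression per fiber changes, and GAP43 falls as axons mature.

1. Start at 1 mg/mL final concentration, since ventricle contains much less neuronal protein than brain. Preparing 5 µL per well gives you about six wells from 30 µg.
2. Optimize on plentiful older lysate first, testing 0.25, 0.5, 1 and 2 mg/mL. Choose a load that is linear for both antibodies and total protein, then confirm it on one neonatal sample.
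3. Dilute in kit sample buffer, keeping RIPA content equal across samples and within the kit's compatibility limits.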